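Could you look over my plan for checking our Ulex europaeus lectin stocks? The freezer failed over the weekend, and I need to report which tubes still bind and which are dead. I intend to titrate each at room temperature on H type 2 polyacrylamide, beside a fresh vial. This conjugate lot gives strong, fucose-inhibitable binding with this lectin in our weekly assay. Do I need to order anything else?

Testing on a single carrier can miss a ligand when its presentation does not suit the protein. That matters for untested pairings, but your weekly assay already shows that this lectin binds this very conjugate. Go ahead with what you have.

Coat as usual, include glycan-free polyacrylamide, and titrate the thawed and fresh stocks on the same plate at room temperature. Subtract the carrier signal and compare the curves. If the fresh vial works, a flat curve from a thawed tube indicates lost activity, and you can report it that way.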